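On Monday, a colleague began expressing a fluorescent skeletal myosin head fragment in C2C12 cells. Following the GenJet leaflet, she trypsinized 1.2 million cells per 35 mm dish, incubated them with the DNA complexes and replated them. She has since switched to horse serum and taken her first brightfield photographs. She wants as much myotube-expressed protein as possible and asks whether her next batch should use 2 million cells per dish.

Extra cells will not help. The step to change is transfection in suspension, which tends to leave many cells rounded and produces sparse, faint myotubes. Detachment and concentrated polymer may stress cells that need close contact to fuse, although that explanation is unproven. She should inspect her photographs for rounding.

For the next batch, she should plate 300,000 cells per dish and transfect them in place at about 95% confluence. She should let 2 µg DNA and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes at room temperature. She then swaps the culture medium for a separate 200 µL of serum-free DMEM and adds the mixture dropwise.

The dish spends 20 minutes at 37°C before receiving 2 mL warm growth medium. After 3.5 more hours, she should rinse with PBS and switch to differentiation medium containing 2% horse serum and 1 µM insulin, renewed daily. On day 7, she can look for long fluorescent myotubes and confirm expression by Western blot.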